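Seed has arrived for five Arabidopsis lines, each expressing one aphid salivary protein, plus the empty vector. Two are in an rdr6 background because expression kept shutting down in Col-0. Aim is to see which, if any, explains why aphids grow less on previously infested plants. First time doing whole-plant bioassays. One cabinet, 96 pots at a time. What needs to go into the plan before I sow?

You need an empty vector control in each background, because rdr6 can itself alter defence. Assuming yours is Col-0, request the rdr6 version now. Untransformed rdr6 will do provisionally, or start with the three Col-0 lines.

1. Confirm the original effect in both backgrounds. Cage about 20 aphids on a leaf for two days, with empty cages on controls, then remove them and add test aphids, following your original timing and leaf position if known. If rdr6 lacks the response, negative results there say little, and inducible expression in Col-0 is the fallback. Similar growth doesn't validate rdr6 either, since a silencing defect might switch the cause between feeding deterrence and toxicity.

2. Use 12 randomised blocks of seven genotypes. That takes 84 pots, leaving 12 for expression checks. Plan three independent runs.

3. Sow extra, stratify for three days and grow for four weeks at 20 to 22°C under short days, in insecticide-free compost. Record rosette size and yellowing, since sick plants can be poor hosts.

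4. Check expression by RT-qPCR or western blot every run, given the silencing, and ask whether the seed is homozygous.

5. Standardise the aphids. Assuming Myzus persicae, put three wingless adults from one clone on each individually caged plant overnight, then leave five newborns. Practise with a damp brush first, and house the colony elsewhere.

6. Measure what changed originally. For growth, count and weigh survivors together at six days on a microbalance. For reproduction, count offspring through day 14.

7. Treat the plant as the replicate, include block and run, and compare each line with its own control, correcting for multiple comparisons.

A candidate should reduce aphid performance without prior infestation, by the same mechanism as pre-infested Col-0. For both, alongside matching controls, measure growth after moving aphids to untreated Col-0, and arrange 12-hour electrical penetration recordings of feeding. Reduced phloem ingestion with recovery of growth rate indicates deterrence, while normal or increased ingestion without recovery indicates toxicity. Other combinations are ambiguous. Retest any mismatched rdr6 candidate in Col-0.

Confirm a candidate in two more independent transformants, then test it with and without pre-infestation, where little extra suppression would suggest a shared mechanism. Showing that it explains the effect ultimately requires knocking it down in the aphids used for the first infestation. If none works, the proteins may act together, or the trigger may be something else.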